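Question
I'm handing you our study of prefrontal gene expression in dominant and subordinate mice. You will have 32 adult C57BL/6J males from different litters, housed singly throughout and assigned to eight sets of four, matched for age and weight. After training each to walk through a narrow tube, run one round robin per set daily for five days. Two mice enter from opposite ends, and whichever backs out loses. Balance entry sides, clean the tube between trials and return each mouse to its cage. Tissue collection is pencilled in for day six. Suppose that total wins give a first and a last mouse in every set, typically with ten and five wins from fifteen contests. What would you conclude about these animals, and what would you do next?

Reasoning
Ten wins and five wins are about to become the labels dominant and subordinate. For that to work, each mouse needs a lasting standing relative to its opponents, that standing has to decide who backs out, and the totals have to reflect it. Yet sorting totals gives me a first and a last even if no standing exists.

What would coin flips produce? Fifteen contests give a mean of seven and a half wins, with a standard deviation just under two. The best of four should land a little over one standard deviation above the mean, and the worst equally far below. That is about ten and five, just what I have. A perfectly stable ladder would give fifteen, ten, five and zero. Seeing my spread in all eight sets adds no comfort, because chance would repeat it too.

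Could size, entry side or scent be deciding the contests? Matching, balancing and cleaning make those unlikely, and there is no excess spread for them to explain anyway. Housing matters more. The tube test is normally used to read out a hierarchy formed among cagemates, and these males have never lived together. They meet only briefly in a tube, so there may be no relationship to measure.

Could repeated winning be building one? It could, with random early days concealing consistent later ones. The existing records can address that, since the same mouse should increasingly win each pairing on successive days. Even then, in isolated animals I might be measuring persistence or a winner effect. Sequencing wouldn't settle the matter, because some genes will differ between any two arbitrary groups.

I'm confident these totals don't establish dominance, though they don't prove the mice identical. I'll cancel the day-six collection and compare the day-to-day agreement within pairs against simulated coin-flip tournaments. Unless that shows an order emerging, which I doubt (though labs' results differ on whether singly housed males form stable ranks through tube contests alone), I'll house the sets together so hierarchies can form, and collect tissue only once pairwise ranks hold over several consecutive days.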